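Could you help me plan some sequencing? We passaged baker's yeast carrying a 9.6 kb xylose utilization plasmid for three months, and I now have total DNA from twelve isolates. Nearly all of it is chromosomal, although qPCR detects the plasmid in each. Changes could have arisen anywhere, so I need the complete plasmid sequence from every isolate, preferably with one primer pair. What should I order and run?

Order two primers that face each other in unique plasmid sequence, with their 5′ ends about 130 bp apart and their sites not overlapping, and use PrimeSTAR GXL. The small amplicon will not swamp this reaction. You should also get about 9.73 kb, comprising the entire plasmid plus the overlap, with an internal copy of each binding site. Back-to-back outward primers would amplify only slightly better and would erase changes across about 50 bases.

For each 10 µL, combine GXL buffer, 0.25 U of enzyme, 200 µM dNTPs, 0.25 µM of each primer and up to a few nanograms of DNA. After 30 seconds at 98°C, cycle 30 times through 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

Cut the larger band from a 0.7% gel, sequence it and assemble de novo. Remove terminal primer sequence and merge the repeated ends. Call each binding site from reads continuing beyond that primer's 5′ end. Verify mixed calls there with a separate amplicon, since the short product might carry oligo sequence into the internal copies.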